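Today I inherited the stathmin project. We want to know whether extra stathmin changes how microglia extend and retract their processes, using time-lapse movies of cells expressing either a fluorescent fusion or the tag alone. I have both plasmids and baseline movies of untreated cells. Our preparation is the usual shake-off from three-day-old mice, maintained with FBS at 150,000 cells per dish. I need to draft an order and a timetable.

Delivery is the main decision. I was tempted to trim the cassettes for self-complementary packaging and hunt for a microglia-specific capsid. Neither should be needed, since neonatal mouse cells in serum accept off-the-shelf AAV-DJ and express its single-stranded cargo within 48 hours. Allowing five to seven days would also overrun my four-day window after plating.

So my order is two AAV-DJ vectors, both with CBh. At an MOI of 5 × 10^4, a dish takes 7.5 × 10^9 genomes. Dividing by a titer of 1.5 × 10^12 per mL gives 5 µL. I will plate on day zero, transduce on day one and record on day three.

Expression should be low and consistent, so I must measure how much stathmin I have actually added. Because reports from other groups are uneven, a trial at a third, the full and triple the dose comes first. I do not anticipate inflammatory gene induction, but activation would confound cell shape, so I want qPCR on untreated, tag-only and LPS dishes. If the trial fails, I will reconsider mRNA.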